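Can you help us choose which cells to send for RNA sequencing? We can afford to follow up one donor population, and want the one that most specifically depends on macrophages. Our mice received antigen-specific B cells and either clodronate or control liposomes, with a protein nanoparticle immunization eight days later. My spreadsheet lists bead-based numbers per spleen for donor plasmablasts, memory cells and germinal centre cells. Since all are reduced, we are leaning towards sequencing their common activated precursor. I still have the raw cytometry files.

Your case for the precursor depends on all three reductions being failures of the response. Clodronate can also drain the spleen of B cells generally, for longer than your eight-day interval, which would produce the same spreadsheet. Suppose the pool fell threefold. A subset down threefold would need no further explanation, whereas one down ninefold would have a threefold deficit worth pursuing. Settle this before paying for libraries.

1. Reopen the files and extract total lymphocytes and B cells per spleen, with CD138-positive, CD19-low events included. Record any overall depletion as its own outcome. You need to verify it directly, because the supporting data are few and experience elsewhere is mixed.

2. If depletion is present, rebuild the spreadsheet around 100 × donor subset events ÷ that mouse's total B cell events. Substitute host B cells if donors contribute substantially. Your choice should rest chiefly on these columns.

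3. Add unimmunized recipients under both treatments, especially if you transferred after dosing. Proceed with the new columns if donor frequencies agree. Return to absolute numbers if donor counts agree despite fewer host cells, since normalizing could then hide a real defect. Failing both, use responding counts divided by the corresponding treatment's mean unimmunized donor count.

4. Add columns giving each population as a percentage of all donor cells.

5. Analyse the normalized values on a log scale with experiment as a block, and view the individual mice together with pool sizes and donor makeup.

Sequence the population that is reduced both after normalization and within the donor compartment. Don't assume which it will be, as that may depend on the immunogen. If all three remain similarly low after a validated correction, an early shared defect becomes plausible and the precursor is a sensible target. If all three simply track the pool, these data single out no macrophage-dependent population, and I would postpone the sequencing.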